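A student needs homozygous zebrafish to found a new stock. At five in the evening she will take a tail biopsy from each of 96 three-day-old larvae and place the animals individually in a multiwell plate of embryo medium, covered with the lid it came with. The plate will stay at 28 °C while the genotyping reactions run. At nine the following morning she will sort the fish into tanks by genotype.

Question 1. In what kind of work does it matter how a plate of larvae is covered?

It matters when behavior is recorded over several days. Uncovered wells lose water, and daily refills make the salt concentration seesaw. Zebrafish kept like that behave less robustly, and for less time, than those in plates sealed with optical film, quite possibly as a result of that seesawing. For such a recording, it is worth comparing sealed and open siblings before choosing.

Question 2. Does that concern apply to this student's plate?

No. Her fish will spend sixteen hours under a lid and then leave, so the wells will never need refilling. The only result she wants is a genotype, which comes from tissue she has already removed. She has no activity record to protect.

Question 3. What should she do this evening?

She should give each larva a well of fresh medium and label the plate so that every fish can be matched to its biopsy. She should then incubate it with its ordinary lid and sort the fish at nine as planned.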